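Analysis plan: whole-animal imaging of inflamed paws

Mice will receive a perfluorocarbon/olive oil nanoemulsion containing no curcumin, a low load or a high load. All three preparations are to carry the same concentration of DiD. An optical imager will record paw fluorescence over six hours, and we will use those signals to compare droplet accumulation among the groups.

The reporter will be qualified before any animal is dosed. Curcumin can dim DiD in shared droplets despite a spectral gap of over 200 nm, so equal accumulation could produce weaker images in the treated groups. DiR appears essentially unaffected and will be our first candidate. Support for this ranking is sparse, so both drug loads will be checked.

For each dye, we will prepare all three emulsions with the same oil, cosolvent and processing. Resuspended samples will be imaged in triplicate, neat and in twofold water dilutions to 1:16, with suitable filters and fixed exposure. At every load and dilution, we will compute R = (loaded − blank)/(drug-free − blank). Linearity alone will not count as a pass, because dilution leaves the droplet contents together.

We will adopt a dye whose R equals 1 within independent batch variation at both loads. If neither qualifies, each formulation will be calibrated separately. Since tissue may alter dye behavior, apparent accumulation differences will be checked by fluorine NMR of excised paws.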